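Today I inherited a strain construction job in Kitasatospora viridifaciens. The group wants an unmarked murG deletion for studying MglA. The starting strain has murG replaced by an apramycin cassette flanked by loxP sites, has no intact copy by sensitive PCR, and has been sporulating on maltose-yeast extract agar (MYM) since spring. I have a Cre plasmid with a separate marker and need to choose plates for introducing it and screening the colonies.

Seeing murG on the request makes me pause over the medium. When that gene is first removed from walled cells, mutants can fail to appear on MYM despite the presence of MglA. For that step I would select on high-sucrose L-phase medium and return to MYM after confirmation.

This strain is already past that step. It has no murG and has been growing on MYM for months. Cre will only excise the resistance cassette, so no cell will have to survive a new loss of a wall enzyme. Sucrose has no job to do here, and long exposure could select variants that proliferate without walls.

I will therefore follow our usual procedure. I will introduce the Cre plasmid, select for its marker on routine agar, and restreak on MYM. Replica plating will identify apramycin-sensitive colonies, and PCR across the locus will confirm the expected scar. After growing them without selection to lose the plasmid, I will check hyphae and sporulation against the marked strain and freeze spore stocks from independent isolates.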